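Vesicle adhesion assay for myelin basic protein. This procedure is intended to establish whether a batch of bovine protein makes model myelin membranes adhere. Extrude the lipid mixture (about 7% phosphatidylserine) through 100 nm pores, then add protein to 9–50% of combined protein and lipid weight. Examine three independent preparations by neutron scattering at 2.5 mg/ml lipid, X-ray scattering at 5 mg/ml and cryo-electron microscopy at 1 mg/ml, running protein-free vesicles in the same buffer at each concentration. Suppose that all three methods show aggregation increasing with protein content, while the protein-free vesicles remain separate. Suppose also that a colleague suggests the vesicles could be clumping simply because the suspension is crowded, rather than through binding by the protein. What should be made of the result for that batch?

Record the batch as active: it makes these model myelin membranes adhere, and crowding does not explain the result.

The protein-free vesicles are the direct test of the colleague's suggestion. They were examined in the same buffer at each lipid concentration and remained separate. The suspensions are also dilute. At 1–5 mg/ml lipid, 100 nm vesicles occupy roughly 0.5–2.5% of the volume, including their enclosed water. Even at 50% by weight, the protein is present at no more than 5 mg/ml and adds under about 0.5% to the occupied volume, far too little to force vesicles together by crowding.

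Aggregation instead follows protein content in all three methods, across a fivefold range of lipid concentration. This is the expected behaviour of a strongly cationic protein that binds phosphatidylserine-containing surfaces and bridges neighbouring bilayers.

Enter the batch number, the lipid composition and buffer, and the lowest protein fraction at which aggregation was seen in the three preparations. No additional crowding control is needed before using the batch.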